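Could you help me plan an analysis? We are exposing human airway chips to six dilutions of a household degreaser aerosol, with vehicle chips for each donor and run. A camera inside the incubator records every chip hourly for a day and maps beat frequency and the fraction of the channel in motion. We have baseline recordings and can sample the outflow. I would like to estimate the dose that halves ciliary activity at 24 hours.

Plan to establish which chips are alive at 24 hours before fitting anything. Your two maps share one optical signal, and both can rebound after a lethal exposure. A large moving fraction therefore cannot vouch for a frequency.

Save basal outflow for lactate dehydrogenase (LDH). After the last recording, wash those same chips, measure resistance if you have electrodes, run resazurin and fix some for histology. Express viability as 100 × (sample − blank)/(matched vehicle − blank).

Remove a chip from both curves when low viability is backed by high LDH, a collapsed barrier or cell loss, and report it as cytotoxic at its dose. Resistance or LDH alone is insufficient, since injured tissue can recover. Try 50% as the viability boundary. This is a proposal based on limited work with inserts, so verify it with pilot chip histology before locking it.

In living chips, retain small moving fractions as real impairment, and use frequency only where motion exceeds noise and you can see beating. If few doses remain, give the highest no-effect and lowest effect doses.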